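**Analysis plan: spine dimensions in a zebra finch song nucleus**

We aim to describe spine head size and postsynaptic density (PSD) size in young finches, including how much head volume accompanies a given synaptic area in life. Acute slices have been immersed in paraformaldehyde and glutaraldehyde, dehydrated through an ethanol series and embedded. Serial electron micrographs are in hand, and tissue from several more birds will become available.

Heads and PSDs will be calibrated independently. Chemical processing of this kind can cost heads almost half their volume while PSDs keep their size. Raw measurements would then understate volume per synaptic area, and a shared factor would make PSDs too large. Their correlation across spines does not mean that they shrink together.

1. We will divide each new bird's tissue between the existing protocol and high-pressure freezing with freeze-substitution, freezing within minutes of dissection. Region, resin and cutting orientation will match.
2. We will sample about 300 random head profiles per preparation, requiring a PSD, an apposed vesicle-filled bouton and no mitochondria. For each, we will record head cross-sectional area and PSD length along its curve.
3. We will multiply fixed head areas by candidate values of k and select the value that minimizes χ² against the frozen histogram.
4. Assuming isotropic shrinkage, we will set S = √k and multiply head lengths by S, head areas by S² and head volumes by S³. Necks will not receive this factor, since they may change in the opposite direction.
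5. We will compare PSD lengths separately, leaving PSD dimensions untouched if the preparations agree.
6. We will inspect overlap across the entire head size range, since a mismatch means that one factor is inadequate. We will also compare estimates among birds.
7. We will calculate volume per PSD area from both raw and calibrated values.

Until then, a sensitivity analysis will use ×1.22 for head diameter, ×1.49 for head area, ×1.81 for head volume and ×1 for PSDs. These values have narrow support in juvenile mouse cortical slices, and results elsewhere are mixed, so our finch calibration will replace them. Switching to perfusion would require recalibration. We will describe final dimensions as near-native, because even frozen slices may have swollen during cutting.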